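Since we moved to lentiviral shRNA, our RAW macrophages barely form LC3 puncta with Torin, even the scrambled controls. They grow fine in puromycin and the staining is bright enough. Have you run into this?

With scrambled cells affected too, I'd first suspect transduction or ongoing selection, which can alter macrophage behavior despite normal growth. Next come degraded Torin and bright cytosolic LC3 masking the puncta.

Compare parental cells with scrambled cells, both on puromycin and five days off it. Give fresh Torin 1 (250 nM, two hours) with and without 100 nM bafilomycin, then stain and blot for LC3 and phospho-S6.

If withdrawal helps, assay without puromycin. If only parentals respond, retransduce early-passage, mycoplasma-free cells at lower MOI with a different control hairpin, or fall back on siRNA. If everything responds, blame the old Torin, while persistent phospho-S6 means you need more drug. If LC3-II rises without puncta, try cold methanol fixation, or saponin instead of Triton.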